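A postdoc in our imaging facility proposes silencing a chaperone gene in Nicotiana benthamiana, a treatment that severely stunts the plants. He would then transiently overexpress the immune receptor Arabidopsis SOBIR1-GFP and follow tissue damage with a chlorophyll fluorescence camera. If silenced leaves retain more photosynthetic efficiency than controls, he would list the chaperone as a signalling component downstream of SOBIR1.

The camera cannot show whether both groups contain equal receptor. Silencing BAK1-like co-receptors, which also stunts N. benthamiana, lowers both overexpressed SOBIR1 and the resulting cell death. His knockdown may or may not share that effect, but if it does, leaves could stay healthy simply for want of receptor.

He should co-express an unrelated, differently sized GFP-tagged membrane protein and blot both at about 40 hours, after immunoprecipitation from equal total protein. Losing both suggests weak expression, whereas losing only SOBIR1 indicates selective depletion. He should list the chaperone on this evidence only if SOBIR1 holds steady or rises.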